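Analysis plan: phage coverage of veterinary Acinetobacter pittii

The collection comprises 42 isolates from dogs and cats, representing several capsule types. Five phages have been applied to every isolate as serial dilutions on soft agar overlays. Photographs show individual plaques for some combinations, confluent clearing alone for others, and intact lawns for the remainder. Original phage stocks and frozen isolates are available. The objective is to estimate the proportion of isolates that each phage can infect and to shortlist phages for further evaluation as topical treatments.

Rationale. Combinations with discrete plaques will count as productive infections. All others will remain unclassified until tested in broth, because intact lawns can conceal hosts and clearing can occur with or without replication. The evidence comes from a few phages of A. baumannii, and the discrepancy can run the other way in other bacteria. We will therefore measure its frequency here and borrow no correction factor.

Indicators. Each phage will first be assigned a strain on which it yields countable plaques. Every titration will use that strain, since a negative count on a strain that cannot show plaques is uninformative.

Cultures. Overnight growth will be diluted 1:100 in 6 ml LB containing about 10^4 PFU/ml, in triplicate, and shaken at 37°C. Incubation will last three days, with two daily 1:100 transfers. Samples taken before each transfer and on completion will be filtered and titrated. Controls will comprise a known host, phage in sterile broth, and uninfected bacteria to expose prophages or inhibitors.

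Classification. Carryover after k transfers cannot exceed P0/100^k, where P0 is the starting titre. Final carryover is thus about 1 PFU/ml, against a detection limit of 200 PFU/ml for 5 µl spots. "Replicates in liquid" will require sustained, detectable titres well above carryover and clean controls. "No infection detected" will require loss of phage together with amplification on the known host. Delayed or single-replicate amplification will be retested from original stock, as it may reflect mutants.

Reporting. For each phage, we will present agar and broth outcomes separately, along with the fraction of lawn-negative isolates that supported replication.

Shortlisting. Replication alone does not establish treatment value. Suppression will be assessed from OD600 curves with and without phage at a multiplicity of infection of 1. Wells will be inspected for aggregates, and readings after clumping will be excluded. An unchanged curve will not be taken as evidence against infection.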